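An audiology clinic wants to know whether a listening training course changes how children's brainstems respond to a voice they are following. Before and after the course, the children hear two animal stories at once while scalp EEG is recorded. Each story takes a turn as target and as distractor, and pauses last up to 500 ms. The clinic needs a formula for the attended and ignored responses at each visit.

Zero the EEG during either story's silences over 490 ms, preserving timing, before estimating both responses.

The reason is that the EEG spectrum is Y = HX + C + noise, where X is the speech regressor, H the brainstem response, and C the attention-dependent cortical activity evoked by pauses. Deconvolution, IFFT[Σ conj(X)·Y / Σ|X|²], therefore returns the brainstem response plus smeared C, a slow shift across zero lag. Training could change C alone. Using masked EEG for Y suppresses this term. Evidence is thin, particularly for children, so verify that negative-lag baselines agree before comparing wave V.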